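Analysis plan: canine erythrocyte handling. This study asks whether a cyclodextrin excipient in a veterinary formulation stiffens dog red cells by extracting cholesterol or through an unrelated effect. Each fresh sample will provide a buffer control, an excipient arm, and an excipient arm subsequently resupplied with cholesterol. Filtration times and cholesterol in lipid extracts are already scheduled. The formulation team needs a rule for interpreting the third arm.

Extracts alone will not qualify that arm, because content can normalize while cholesterol-rich rim domains remain absent and filtration stays poor. We will therefore stain living cells with mCherry-D4, which binds cholesterol, and image them confocally at fixed temperature and spreading time. Since dog cells may differ from human cells, controls must first show rim domains. Restoration requires content, domains per face and rim fraction (rim domains divided by all domains) within limits preset from control replicates. If any falls short, continued slow filtration will not establish an unrelated excipient effect.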